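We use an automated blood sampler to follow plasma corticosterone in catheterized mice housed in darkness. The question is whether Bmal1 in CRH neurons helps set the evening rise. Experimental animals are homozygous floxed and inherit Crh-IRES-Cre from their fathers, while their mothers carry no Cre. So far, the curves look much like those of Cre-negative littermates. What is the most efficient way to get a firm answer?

Most people would first add animals or sample more often. Neither helps if the protein is still there, and it probably is. Your cross supplies only one Cre allele, which with this driver leaves BMAL1 in paraventricular CRH neurons and the hormone rhythm intact.

Put Cre on both sides of the pedigree. Pair Crh(Cre/+); Bmal1(fl/fl) parents, assay both versions of the Crh locus, and choose the Cre/Cre offspring, about a quarter of the total. Catheterize Crh(Cre/Cre); Bmal1(+/+) mice as well. They let you measure knock-in side effects directly without sacrificing deletion, and an abnormal result in them would rule out this approach.

Not every lab sees the same thing, and the supporting work is slim. Before more surgery, compare CRH/BMAL1 double staining between one-copy and two-copy floxed brains. Successful deletion removes the signal from CRH cells while leaving adjacent cells and the suprachiasmatic nucleus positive.

Keep the lights off, and analyze peak height and timing mouse by mouse, since averaging scattered peaks can make rhythms look flat.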